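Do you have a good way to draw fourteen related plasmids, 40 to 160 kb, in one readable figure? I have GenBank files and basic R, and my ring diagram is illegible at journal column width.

Draw them as stacked linear maps on one scale, with shaded links between neighbours. I'd use gggenomes in R, which reads GenBank files and works like ggplot2.

1. Rotate every plasmid to start at the same backbone gene, usually repA, on the same strand. Otherwise, arbitrary start positions look like rearrangements. Use a sequence editor that preserves annotations, then export GenBank and FASTA files with matching names.
2. Order them by a backbone tree or Mash distances, since only adjacent rows get linked.
3. Compare the combined FASTA against itself with blastn, using -outfmt 6. Drop self matches and start with hits over 1 kb and 80% identity. Raise the cutoff to 2 or 3 kb if insertion sequences create a tangle.
4. Import with read_feats(), read_seqs() and read_links(), pass the results to gggenomes(), and add geom_link(), geom_seq(), geom_gene() and geom_bin_label(). Get three plasmids working before loading all fourteen.
5. Colour genes by four or five functions, such as replication, transfer, resistance and mobile elements, using the Okabe-Ito palette. Leave other genes grey and the links paler still. Assign categories in a spreadsheet, because GenBank product names are inconsistent.
6. Export a PDF at final size with ggsave(), about 175 by 160 mm for two columns, with 7 point text and a 20 kb scale bar. Print it at actual size to check it.

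If you are held to one 85 mm column, a typical gene will be under half a millimetre wide. In that case, merge genes into functional blocks, label only a few landmarks, and enlarge the interesting region in a second panel.

For a quicker route without R, clinker takes GenBank files directly and lets you reorder the tracks in a browser and export an SVG, although its gene-by-gene links get busy at this size. If your point is which genes are shared and their order doesn't matter, a presence and absence heatmap beside a tree fits a single column best.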